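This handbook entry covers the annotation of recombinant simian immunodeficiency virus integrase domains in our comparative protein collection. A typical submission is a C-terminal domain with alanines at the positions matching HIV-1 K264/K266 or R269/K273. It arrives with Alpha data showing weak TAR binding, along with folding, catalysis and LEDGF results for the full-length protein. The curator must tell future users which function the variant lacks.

1. Request INI1/SMARCB1 binding data before writing "RNA-selective". In HIV-1 integrase, these residues serve both partners, and either double substitution impairs both similarly. The submitted controls cannot detect this. Treat the simian case as unsettled until measured.

2. Prepare His-SUMO-INI1(183–304), because the shorter 183–265 fragment binds poorly.

3. Titrate the wild-type simian GST-tagged domain against this fragment and biotinylated TAR. This establishes whether it binds both and identifies subsaturating concentrations. Keep NaCl near 100 mM, since high salt can distort the comparison.

4. Assay each variant against both partners in parallel. Add HIV-1 W235F and W235E domains to show what keeping and losing both interactions look like.

5. Record (variant − background)/(matching wild type − background) for each partner, because raw counts from different assays are not comparable. Verify by full-length pull-down, as isolated domains may behave differently.

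6. Reserve "RNA-selective" for RNA loss with INI1 binding near wild type, allowing for replicate variation. If both fall, state that the variant cannot assign a phenotype to RNA alone, since borrowers will rely on your label.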